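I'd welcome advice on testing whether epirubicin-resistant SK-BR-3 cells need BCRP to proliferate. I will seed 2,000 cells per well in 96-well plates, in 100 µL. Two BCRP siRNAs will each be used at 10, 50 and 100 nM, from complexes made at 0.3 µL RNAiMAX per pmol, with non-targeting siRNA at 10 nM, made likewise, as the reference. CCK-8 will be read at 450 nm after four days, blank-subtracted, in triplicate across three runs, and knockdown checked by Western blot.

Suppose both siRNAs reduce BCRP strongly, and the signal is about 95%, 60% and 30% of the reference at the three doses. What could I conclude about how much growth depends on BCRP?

Comparison with a non-targeting siRNA assumes that both wells bear the same transfection burden. Here the lipid rises with the siRNA. In 100 µL, 10 nM is 1 pmol and brings 0.3 µL of RNAiMAX, whereas 50 and 100 nM bring 1.5 and 3 µL. The reference receives only 0.3 µL, so it matches the lowest dose alone.

That mismatch is large enough to matter. The usual 96-well recipe uses about 0.3 µL and was designed for fairly well-covered wells, with roughly 10,000 cells or more. These wells hold only 2,000 cells, and receive five or ten times that lipid volume. Cationic lipid at such levels can readily injure sparse cells, and four days allows early losses to become a large deficit in CCK-8 signal. Toxicity alone could plausibly give 60% and 30%. Agreement between the two siRNAs offers no protection, since both carry the same excess lipid.

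The alternative is that higher doses remove a last, essential fraction of BCRP. However, effective siRNAs commonly approach maximal knockdown by 10 nM, while higher concentrations add off-target effects. If the blot already shows strong depletion at 10 nM, there is little further BCRP loss to explain so steep a decline.

The 40% and 70% reductions therefore cannot be attributed to BCRP and most likely reflect transfection toxicity. The only matched comparison gives 95%, which, provided knockdown is strong at that dose, suggests that growth depends little on BCRP over four days under these conditions. It does not exclude a role for residual protein, or a requirement during epirubicin exposure. The experiment should be repeated with RNAiMAX fixed at a tolerated amount, about 0.3 µL or less, with non-targeting siRNA matched at every concentration and lipid-only and untreated wells included. Only a deficit against those matched controls would support dependence.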